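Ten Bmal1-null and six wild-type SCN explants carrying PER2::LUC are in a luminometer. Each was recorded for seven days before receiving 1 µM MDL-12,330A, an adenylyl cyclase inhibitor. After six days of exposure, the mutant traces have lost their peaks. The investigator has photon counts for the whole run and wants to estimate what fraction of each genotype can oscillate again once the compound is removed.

Rhythms in a Bmal1-null slice arise from coupling between cells that have no working clocks of their own. The procedure follows from this.

1. A wild-type slice has cellular oscillators to fall back on, whereas a mutant shows rhythms only when its network is working. Wild-type recovery therefore cannot certify that conditions are adequate for the mutant. Nor can a drug's reversibility, which describes its action on a target.

2. After prolonged MDL-12,330A or H-89, wild type resumes immediately, but mutants usually need two medium changes. Residual drug might hold the network down, or fresh medium might supply a needed stimulus. The cause is unknown, and the evidence is qualitative and limited to one dose of each drug.

3. A flat trace after one change thus fits both lasting suppression and a network that can still restart. With N slices, n1 recovering after the first change and n2 more after the second, the recovered fraction is (n1 + n2)/N. Stopping early gives n1/N and probably misses most of the answer.

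4. To obtain n1, transfer each insert to a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Seal and record at 36 °C for three to seven days, spanning several of its longest baseline cycles.

5. To obtain n2, transfer again and record for a week or more. The timing is only a suggestion, and extra first-day rinses are an untested substitute.

6. Handling could itself cause peaks, so give wild-type and vehicle slices identical transfers, and pass a separate mutant group into fresh drug each time.

7. Mutant intervals average roughly 18 hours and vary widely, so a 24-hour criterion would undercount. Remove drift, require repeated peaks, and compare their spacing with that slice's baseline.

Report both fractions for each genotype. Only then test viability or infer persistent suppression.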